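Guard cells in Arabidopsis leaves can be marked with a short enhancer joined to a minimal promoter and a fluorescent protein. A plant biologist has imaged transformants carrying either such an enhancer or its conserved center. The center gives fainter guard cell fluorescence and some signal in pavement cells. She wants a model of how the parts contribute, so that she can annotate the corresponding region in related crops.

Begin with what produces fluorescence. In cell type t, bound activators and repressors jointly set an output F(t, C, S, G), where C is the core, S is its surrounding sequence and G is the spacing and orientation.

Deleting flanks changes S and G. Substituting them at equal length preserves G but supplies a different S. Neither output determines the other, so an active isolated core is compatible with a silent substituted enhancer. Pavement cell fluorescence already indicates that trimming altered the regulation.

Both outputs must therefore be measured. Using the shortest specific fragment as the reference, delete and separately substitute each flank and both together. Score each cell type separately. Probe G by reversing the core, and probe C with halves and block mutations, repeating informative changes in the reference.

Silence could also arise from the filler or insertion site. Check a second filler, intermediate native truncations and several independent marker-positive lines beside the reference.

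Direct evidence is limited and may not extend to plants, so annotate only the contexts she actually tests.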